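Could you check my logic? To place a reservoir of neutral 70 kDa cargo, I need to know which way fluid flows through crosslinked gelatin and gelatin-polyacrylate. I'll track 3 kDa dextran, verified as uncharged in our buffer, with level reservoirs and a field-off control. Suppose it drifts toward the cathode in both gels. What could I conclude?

Electrophoresis of the label is the obvious worry, but your tracer is verified as uncharged. You are also letting a small molecule speak for a large one, and porous networks can treat the two differently. In these gels, enlarging the tracer can slow it in gelatin yet speed it in the blend, probably through differences in pores. Labs disagree about this, so check it with several sizes if you ever need a speed ratio.

That effect can only mislead a conclusion about how fast things move, however, and yours concerns direction. Whether a neutral molecule is held back or confined to faster pores, it still travels downstream. You could conclude that fluid flows toward the cathode in both gels. Use your single tracer and, given that result, put the reservoir at the anode end.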